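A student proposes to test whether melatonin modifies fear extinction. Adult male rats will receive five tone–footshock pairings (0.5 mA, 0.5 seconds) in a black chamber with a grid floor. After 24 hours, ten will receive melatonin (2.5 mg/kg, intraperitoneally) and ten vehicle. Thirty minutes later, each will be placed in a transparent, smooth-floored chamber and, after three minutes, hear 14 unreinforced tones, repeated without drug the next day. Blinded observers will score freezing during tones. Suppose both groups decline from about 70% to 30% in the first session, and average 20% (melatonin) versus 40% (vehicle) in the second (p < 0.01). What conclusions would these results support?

Extinction is new learning that suppresses a conditioned response. The first session measures its acquisition, and the second mainly tests its retention. Freezing to the chamber could inflate tone scores, but this chamber differs markedly from the one paired with shock. Drug-induced immobility is also an unlikely explanation: the groups froze equally while melatonin was present and diverged only a day later, long after its clearance.

The results therefore support the conclusion that melatonin improved retention of extinction, without detectably changing initial fear expression or within-session extinction. Vehicle rats regained some fear (30% to 40%), whereas treated rats fell further to 20%, consistent with stronger consolidation of the extinction memory.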